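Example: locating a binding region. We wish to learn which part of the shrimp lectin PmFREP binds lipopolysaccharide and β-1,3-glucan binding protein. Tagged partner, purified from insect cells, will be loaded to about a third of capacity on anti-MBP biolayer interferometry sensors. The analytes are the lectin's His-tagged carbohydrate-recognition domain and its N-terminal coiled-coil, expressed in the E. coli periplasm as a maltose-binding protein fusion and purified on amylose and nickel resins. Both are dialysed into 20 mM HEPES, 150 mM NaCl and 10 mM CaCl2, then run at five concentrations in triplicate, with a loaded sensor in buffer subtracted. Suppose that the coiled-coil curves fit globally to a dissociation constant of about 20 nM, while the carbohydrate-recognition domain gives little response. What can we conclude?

Let's draw the sensor tip. It carries antibodies against maltose-binding protein (MBP), with about a third of the capacity occupied by our partner and two thirds still free. Now we dip it into the coiled-coil, which is itself fused to MBP. The free antibodies will capture that analyte whether or not the coiled-coil recognises the partner. Nonspecific sticking of MBP to the partner would probably be weak, but this is the very interaction the sensor was made for.

Is it large enough to explain our curves? We have about twice as many free sites as occupied ones, and an apparent affinity of 20 nM is entirely plausible for antibody binding to a tag. If the coiled-coil oligomerises, its multiple tags will tighten that binding further. Direct capture would give concentration-dependent, reproducible curves that could fit well globally. Our reference, a loaded sensor in buffer, corrects drift and partner loss, but never sees analyte and so subtracts none of this.

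Now we look at the carbohydrate-recognition domain. It has only a His tag, so we would expect exactly this contrast between the analytes even if neither bound the partner. Its weak response also cannot exclude a role in binding, since an isolated domain may lose the avidity of the assembled lectin.

We therefore cannot assign binding to the coiled-coil, and the 20 nM most likely reflects MBP binding to the sensor. Any real interaction is hidden within that signal. We can confirm the artefact by running the fusion against unloaded sensors and MBP alone against loaded ones. To map the site, we should remove MBP from the coiled-coil, or immobilise biotinylated partner on streptavidin sensors, ideally with its own MBP removed. We would then compare both fragments with full-length lectin, including an MBP-only control and partner-free reference sensors exposed to each analyte concentration.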